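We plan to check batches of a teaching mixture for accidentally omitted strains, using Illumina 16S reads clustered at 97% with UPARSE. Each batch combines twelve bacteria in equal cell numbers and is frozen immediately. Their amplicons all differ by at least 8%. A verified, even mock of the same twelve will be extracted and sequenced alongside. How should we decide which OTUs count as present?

Many people would worry about strains merging into one OTU, but an 8% difference keeps yours apart.

Setting the cutoff from the mock does mean letting conspicuous positives define a pass, which can exclude inconspicuous ones. Vaccine developers can likewise lose potent antigen fusions by insisting on detectable particles. In a natural community, the casualties would be rare species that have no counterpart in an even mock.

Your batches, though, contain the same strains in the same proportions as the standard, with no opportunity to grow apart. Such simple, even communities are where mock calibration is appropriate.

Raise the within-sample cutoff just until the mock shows its twelve expected OTUs, matched to their references. Apply it to every batch, and pass those that contain all twelve at shares roughly like the mock's, since traces of an omitted strain can leak in from other libraries.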